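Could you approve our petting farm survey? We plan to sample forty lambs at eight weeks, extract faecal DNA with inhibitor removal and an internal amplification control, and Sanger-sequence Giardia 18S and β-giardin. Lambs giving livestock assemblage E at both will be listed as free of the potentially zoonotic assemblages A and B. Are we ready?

Faecal inhibitors are the usual worry, but your cleanup and control cover them. I'm more concerned that you infer absence from two similar tests. Whatever escapes one may escape the other for the same reason. Feed mill invoices and farmer interviews can agree on which herds receive antimicrobials while both omit products bought directly from veterinarians.

Your two sources are PCRs, each of which may favour one member of a mixture. If both prefer E, you will clear lambs that also carry B.

In pets, these assays often miss B, so clean, matching sequences don't exclude it. In lambs that is only a suspicion, which you should test on known mixtures of E with A and with B. Add glutamate dehydrogenase for every positive lamb, and count reliable A or B at any locus. List E-only lambs as "undetermined" until assays able to reveal both in mixtures have worked on their samples.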